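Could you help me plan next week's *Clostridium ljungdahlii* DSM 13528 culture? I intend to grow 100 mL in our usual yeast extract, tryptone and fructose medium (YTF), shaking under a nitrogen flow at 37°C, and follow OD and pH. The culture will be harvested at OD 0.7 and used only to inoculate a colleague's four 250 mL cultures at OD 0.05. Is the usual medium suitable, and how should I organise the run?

Yes, use your usual YTF. This organism does run short of iron in that medium, so that its metabolic rate levels off with fructose remaining and the full batch takes much longer. That matters when someone wants to know how fast it can grow or finish its sugar. Your culture is an inoculum harvested at OD 0.7, and plain YTF is adequate for that job up to about OD 1.

1. Prepare the medium to your normal recipe, and make sure that it is sterile and anoxic. Keep a little uninoculated medium for blanks and dilutions.
2. Warm the flask to 37°C, establish the nitrogen flow and inoculate from an actively growing culture, using your normal anaerobic technique.
3. Record the starting OD and pH, then sample every few hours. Dilute any sample that exceeds the photometer's linear range. Expect the pH to fall as the cells ferment the sugar.
4. Use the early readings to estimate the harvest time, and tell your colleague, so that the receiving medium is warm and anoxic when you need it. Sample more often once the OD passes about 0.5.
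5. Calculate the transfer volume as target OD × final volume ÷ inoculum OD. Here that is 0.05 × 250 ÷ 0.7, or about 18 mL per culture, counted within the final 250 mL. Four cultures need about 72 mL, so keep your total sampling below about 15 mL to leave a margin.
6. At OD 0.7, mix the flask and transfer promptly without admitting air. Seed all four cultures from this one flask, so that they start with cells in the same state.
7. Give your colleague the harvest OD, pH, culture age and medium recipe for their records.

You need no supplement or extra comparison for this. Make up the plain medium and harvest at 0.7 as planned.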